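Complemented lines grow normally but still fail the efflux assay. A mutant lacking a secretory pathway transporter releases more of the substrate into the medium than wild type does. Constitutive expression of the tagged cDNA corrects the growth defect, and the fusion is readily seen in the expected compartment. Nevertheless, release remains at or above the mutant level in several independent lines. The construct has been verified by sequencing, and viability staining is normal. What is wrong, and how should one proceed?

Overexpression is the likeliest cause. Surplus transporter can reach the plasma membrane, where it probably exports substrate directly, while the correctly localised pool rescues growth. A thin surface pool is easily missed beside a bright organelle.

Express the gene from its native promoter at single copy in at least two lines, or titrate an inducible version, checking transcript levels against wild type. Release should fall to normal at native expression and climb again at high expression. Increased release when the existing construct is put into wild type would support this, and surface biotinylation or imaging with a plasma membrane marker can test the location. Normal release of an unrelated solute argues against general leakage.

Alternatively, the tag may impair sorting or activity, so include an untagged version. If native, untagged expression also fails, suspect a second mutation, and test an independent allele or repair the locus.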